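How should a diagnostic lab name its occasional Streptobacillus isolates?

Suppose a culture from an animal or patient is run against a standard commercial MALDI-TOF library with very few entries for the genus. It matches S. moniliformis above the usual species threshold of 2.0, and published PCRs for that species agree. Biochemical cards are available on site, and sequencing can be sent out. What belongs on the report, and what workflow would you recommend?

Best answer: With that library, those findings establish the genus. Close sister species share many protein peaks, and one without its own entry can pass as S. moniliformis despite having only about 90% genome identity. Relatives also share primer sites, so PCR can repeat the mistake. Seeing distant species fail gives no assurance about close ones.

1. Read the library's species list. If the closest relatives are absent, report "Streptobacillus sp." and give the presumptive species in a comment. Do so for any host, because divergent lineages occur in rats as well as other animals.

2. Sequence almost all of the 16S gene and compare it with type strains. Cover the first 300 bases, which hold most of the variation. Expect roughly 99.8–100% identity for true S. moniliformis. Cutoffs of 97% or 98% merge it with its sisters.

3. Align groEL, recA and gyrB, concatenate them, and build a maximum-likelihood tree with bootstrapping. Include type strains and several confirmed isolates. Assign the species only when your isolate lies within its cluster, as a well-supported adjacent branch may be a different species.

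4. Resolve uncertain cases by calculating average nucleotide identity from isolate to type strain and the reverse. Species divide at 95–96%. Retain "sp." when no type strain matches.

5. Add spectra of sequence-confirmed strains to the library. Before relying on routine calls, verify that the nearest relative separates. Examine a spectral dendrogram too, since it can reveal a difference that the score hides.

Skip the cards and G+C content for species confirmation. Neither is reliable here, and a card can confidently give the wrong genus.

Evidence for false matches is limited and differs between labs, so use step 5 to find out whether yours is affected. True S. moniliformis generally identifies correctly. You may omit sequencing if the genus answers the question or your library is already validated against the closest relatives.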